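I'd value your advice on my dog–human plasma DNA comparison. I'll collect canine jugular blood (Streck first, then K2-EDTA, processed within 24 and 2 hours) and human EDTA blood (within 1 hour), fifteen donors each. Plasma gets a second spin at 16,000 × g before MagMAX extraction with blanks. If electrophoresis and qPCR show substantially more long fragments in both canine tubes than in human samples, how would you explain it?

Let's start with how much DNA we need to explain. Plasma carries roughly 5 ng/mL of short DNA, and a diploid cell holds about 5 to 6 pg. Around a thousand lysed cells per millilitre would therefore add an equal mass of long DNA. Blood contains several million leukocytes per millilitre, so handling deserves a look.

Could the draw do it? A tissue plug or puncture debris would mostly enter the first tube, the Streck. Additive carryover would affect only the second, and a few microlitres in several millilitres is roughly a thousandfold dilution of something that stabilises cells. Neither readily produces a substantial excess in both tubes across fifteen dogs. Forceful aspiration could affect both, but we would expect an erratic excess that tracks difficult draws or haemolysis.

What about the wait? Leukocyte DNA release in EDTA generally becomes appreciable after roughly four to six hours or longer, while Streck tubes hold for days. At two and 24 hours we are inside both windows, and the extra hour over the human samples should add little. Storage would have to cause similar leakage under two very different conditions. The 16,000 × g spin removes residual cells in both species, and the shared extraction gives both the same size bias.

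So we would read this as most likely a real difference, with canine plasma carrying more long DNA than human plasma. Agreement between electrophoresis and qPCR also argues against a quirk of species-specific primers. Differences in release, nuclease digestion or clearance could explain it, although these measurements cannot tell us which. We should report short and long DNA separately in ng/mL, to distinguish extra long material from a shortage of short fragments, and show the paired canine tubes alongside each other.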